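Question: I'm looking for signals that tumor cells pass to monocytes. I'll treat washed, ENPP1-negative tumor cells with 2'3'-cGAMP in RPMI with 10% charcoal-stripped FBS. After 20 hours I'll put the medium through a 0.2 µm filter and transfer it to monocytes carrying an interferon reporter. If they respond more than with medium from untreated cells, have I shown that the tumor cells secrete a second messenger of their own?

Best answer: People will ask about transferred tumor cells, but your filter excludes them. The weaker link is that you need the original stimulus to vanish, and are leaving that job to an ingredient that has been through an extraction. Extractions can remove more than their advertised targets, so what the ingredient did beforehand is an unreliable guide.

If your serum doesn't clear the cGAMP, it will pass through the filter and may stimulate the monocytes directly. You could then go hunting for a factor that doesn't exist.

Unlike ordinary FBS, stripped FBS can fail to hydrolyze cGAMP. This is unexplained and documented for just one product, but with ENPP1-negative cells you should plan on most of your dose being there at transfer. Incubate the same dose in cell-free medium for 20 hours and transfer that too. Measure cGAMP in both, diluting as for the input. Better still, wash the tumor cells after stimulation, condition fresh medium, and check that for cGAMP before transfer.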